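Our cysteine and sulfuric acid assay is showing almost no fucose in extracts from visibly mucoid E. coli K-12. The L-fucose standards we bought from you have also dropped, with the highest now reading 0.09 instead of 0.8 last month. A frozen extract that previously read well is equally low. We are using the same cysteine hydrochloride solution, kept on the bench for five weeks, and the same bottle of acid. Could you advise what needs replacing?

Replace the cysteine hydrochloride solution first, as it oxidises on the bench. Since both the standards and your frozen extract have dropped, a shared reagent is much likelier than faulty fucose.

1. Make fresh 3% (w/v) cysteine hydrochloride in water on the day of use.
2. Run a blank and your top standard with old and fresh cysteine side by side, reading absorbance at 396 nm minus 427 nm. A return to about 0.8 confirms the cause.
3. If both stay low, try an unopened bottle of sulfuric acid, which absorbs water once opened, and check that the bath reaches boiling.
4. If that fails, try new cysteine powder and check the spectrophotometer settings.

Keep your extracts and reassay them once the standards recover, because the current readings aren't valid.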